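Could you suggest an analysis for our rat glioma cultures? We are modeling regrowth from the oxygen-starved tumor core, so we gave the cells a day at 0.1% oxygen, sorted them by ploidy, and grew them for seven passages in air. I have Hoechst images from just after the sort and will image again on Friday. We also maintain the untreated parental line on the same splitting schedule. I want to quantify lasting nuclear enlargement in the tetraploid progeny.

Most people would divide by the sorted diploids. However, diploids that survived severe hypoxia can enlarge passages later, approaching their tetraploid siblings and masking the effect.

Use a never-exposed, passage-matched reference, which should stay stable. Unexposed sorted diploids are best, but your parental line will serve. On Friday, image all three cultures, check their DNA content, and calculate log2(area / parental median). If the sorted fractions overlap, consult your early images to see which changed. This drift is known from only one sarcoma line, so let those measurements decide for glioma.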